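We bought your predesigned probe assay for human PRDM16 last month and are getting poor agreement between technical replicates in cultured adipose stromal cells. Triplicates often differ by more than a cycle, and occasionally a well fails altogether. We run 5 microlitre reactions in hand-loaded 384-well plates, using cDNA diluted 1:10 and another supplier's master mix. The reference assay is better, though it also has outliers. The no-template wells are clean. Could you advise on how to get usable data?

The likeliest cause is too few PRDM16 copies per well, since expression is often low in these cells. The reference outliers suggest additional pipetting error or evaporation.

- Check your Cq values first. Scatter mainly above 32 suggests sampling noise, so try undiluted or 1:2 cDNA, keeping undiluted material to 10% of the reaction.
- Use 10 microlitre reactions, pipette at least 2 microlitres of template, seal firmly and spin down.
- Confirm that your master mix is intended for probes and has the right ROX level for your instrument.

Compare 1:2 and 1:10 cDNA in six replicates, aiming for a standard deviation below 0.3 cycles. If scatter persists, reverse transcribe more RNA or use targeted preamplification. If a strongly positive sample also scatters, send us the amplification curves and lot number.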